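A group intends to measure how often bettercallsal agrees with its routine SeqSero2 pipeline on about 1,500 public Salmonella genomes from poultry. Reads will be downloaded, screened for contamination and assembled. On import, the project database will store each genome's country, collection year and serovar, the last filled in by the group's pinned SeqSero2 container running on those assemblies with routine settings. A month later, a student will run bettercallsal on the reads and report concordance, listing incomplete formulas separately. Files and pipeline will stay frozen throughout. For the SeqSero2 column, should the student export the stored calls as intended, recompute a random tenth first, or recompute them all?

The serovar field will hold the output of the group's pinned SeqSero2 container, run with routine settings on assemblies of the downloaded reads. The comparison needs it to represent what the routine pipeline calls for those genomes. These are the same thing, provided nothing separates the stored value from that pipeline or those inputs.

With public genomes, a serovar field might contain the submitter's label, derived from agglutination or unknown software. Here the group's own container fills it at import, so its origin is established. A month's delay could allow the software, its antigen database or the assemblies to change, but the container is pinned and both files and pipeline are frozen. Running the same analysis on the same assemblies should return the same calls.

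The two tools will receive different forms of the data, with SeqSero2 reading assemblies and bettercallsal reading reads. An assembly break in an antigen gene could therefore cause a disagreement. That is part of how the routine pipeline behaves, so it belongs in the measurement, and recomputing would reproduce it anyway. Incomplete formulas are already being listed separately, and contamination screening reduces the chance of the tools responding to different organisms in a mixed sample. Either tool could still be wrong about a genome, but the stated quantity is agreement, which requires neither to be the truth.

Recomputing about 150 genomes would thus test only whether a frozen program repeats itself on frozen files, and nothing described suggests otherwise. Recomputing all 1,500 would ask that question at ten times the computing cost. Neither would make the column more representative of routine practice than it already is.

The student should export the stored calls as intended.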